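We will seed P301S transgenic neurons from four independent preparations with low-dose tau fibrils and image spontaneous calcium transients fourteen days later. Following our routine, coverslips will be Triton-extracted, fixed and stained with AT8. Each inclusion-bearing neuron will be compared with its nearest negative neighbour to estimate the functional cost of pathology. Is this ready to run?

Review. Many readers would query variation between cultures, but pairing within coverslips deals with that. I would look instead at choosing controls after a step that removes material. Only firmly attached components reliably survive such handling. Ribosome researchers meet this when a loosely bound RNA comes away during fractionation and is wrongly declared free.

Your inclusions will persist, as the ribosomes do, while earlier tau pathology may wash away. If half your controls were equally impaired, you would measure half the true effect.

Extraction can mask widespread seed-induced AT8 staining, so please add unseeded P301S cultures and test whether negative neighbours really behave like them. The evidence across labs is inconsistent, which calls for a pilot: fix seeded and unseeded coverslips in detergent-free 4% paraformaldehyde, then permeabilise and stain. Given clear separation, process recorded coverslips that way and score diffuse or punctate signal above the unseeded baseline as early pathology. Given high AT8 in both, a known possibility with viral overexpression, leave out that category and classify by MC1, pFTAA or extraction.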